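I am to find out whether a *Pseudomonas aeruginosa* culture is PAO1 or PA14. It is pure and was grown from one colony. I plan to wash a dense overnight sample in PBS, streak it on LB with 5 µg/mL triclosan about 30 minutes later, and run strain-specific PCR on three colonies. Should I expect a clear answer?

There is a holding step before a challenge, and organisms can carry the effects of one into the other. Frozen cereal leaves predict winter survival better if the plants have already met weeks of frost, possibly because their membranes have adjusted.

My holding step could well matter to the cells. Half an hour in PBS can keep many viable *P. aeruginosa* from forming colonies on LB-triclosan, to a degree that varies by strain. To mislead me, though, that loss would have to enter a count or skew a mixture.

This culture is a single clone, and I need only three colonies from a heavy streak. Whichever cells grow will have the same strain identity as those that don't. I expect three matching PCR results, and will wash, streak and pick as planned.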